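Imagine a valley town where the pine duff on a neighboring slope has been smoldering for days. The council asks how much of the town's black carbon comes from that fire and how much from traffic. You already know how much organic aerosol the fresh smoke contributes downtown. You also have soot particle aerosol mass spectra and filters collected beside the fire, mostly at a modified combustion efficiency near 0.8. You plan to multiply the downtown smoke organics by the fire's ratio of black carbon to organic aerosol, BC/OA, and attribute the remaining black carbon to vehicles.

Notice that your whole answer hangs on that ratio. Build it from every carbon cluster, and you may blame the fire for ten times its share, letting traffic off the hook.

Why would that happen? The instrument's laser appears to turn some smoke organics into char, which it then detects. Around nine tenths of your cluster signal may sit at C₅⁺ and above, with C₅⁺ leading. So please remember where the line falls: keep four carbons, and leave out the fifth. You cannot fit away ions that the laser creates, and a laser-off background does not contain them.

Here is how you work it through. First, fit everything up to C₂₅⁺ at high resolution, distinguishing C₅⁺ from its neighbor at m/z 60, C₂H₄O₂⁺. Second, scale C₁⁺ from C₃⁺ with your calibrant's ratio to avoid organic interference. Third, for every sample, write BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE). Those signals are nitrate-equivalent masses, RIE is the relative ionization efficiency for the same four ions, and CE is collection efficiency. Fourth, divide by the OA recorded during those very laser-on periods, since laser-off OA would push your ratio upward.

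Now test yourself. Plot Σ(C₅–C₂₅)/Σ(C₁–C₂₅) against combustion efficiency, and treat a value near 0.9 with a tall C₅⁺ peak as a warning. Then have filters spanning your conditions analyzed thermal-optically for elemental and organic carbon, EC and OC. Remove adsorbed vapor from OC using quartz behind Teflon. Set both versions of BC/OA beside EC/(1.8 × OC), using your measured OA/OC factor if you have one. Flaming samples should tolerate either version, whereas smoldering samples should match only the four-ion version.

That check matters because the evidence is slim and does not establish absolute BC mass. Once the ratio holds up, do your multiplication, subtract from the town's total, and brief the council.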